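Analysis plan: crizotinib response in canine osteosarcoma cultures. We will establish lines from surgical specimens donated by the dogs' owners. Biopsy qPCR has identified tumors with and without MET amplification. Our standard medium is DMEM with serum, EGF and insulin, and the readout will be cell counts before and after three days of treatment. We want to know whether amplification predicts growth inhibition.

Cells with extra MET copies can still need hepatocyte growth factor (HGF) to divide, even in serum, EGF and insulin. Stalled cultures leave a drug little growth to block. We will therefore derive lines in 250 ng/mL HGF from first plating, alongside smaller unsupplemented cultures. Vehicle and 500 nM crizotinib will be compared both with and without HGF, using doublings, log2(final count/starting count). Comparisons whose controls fail to grow will be scored as uninterpretable. Because the mouse evidence is thin and laboratories' findings differ, we will verify HGF dependence in each canine line.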